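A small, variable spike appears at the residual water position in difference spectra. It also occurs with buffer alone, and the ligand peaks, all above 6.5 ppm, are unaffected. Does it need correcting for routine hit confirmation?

No, it doesn't need correcting. The water signal is so large that tiny changes in temperature, lock or suppression between scans leave a variable residue on subtraction. Its appearance with buffer alone shows that it is unrelated to binding, and your ligand peaks are well clear of it.

Exclude roughly 4.5 to 5.0 ppm from the analysis, and phase and scale on the ligand region so the spike doesn't mislead automatic processing. Confirm hits as usual against a ligand-only control.

It would only deserve attention if it began to overflow the receiver or roll the baseline under your peaks. In that case, reshim, recenter the water offset, reset the gain and allow a few more minutes for temperature equilibration.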